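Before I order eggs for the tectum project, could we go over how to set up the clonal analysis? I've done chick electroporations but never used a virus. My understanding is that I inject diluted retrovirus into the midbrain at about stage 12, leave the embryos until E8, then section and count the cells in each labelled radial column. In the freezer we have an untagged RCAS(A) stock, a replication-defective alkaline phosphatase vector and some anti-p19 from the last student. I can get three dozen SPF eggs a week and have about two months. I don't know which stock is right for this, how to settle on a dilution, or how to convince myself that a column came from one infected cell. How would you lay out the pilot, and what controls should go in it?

Use the replication-defective alkaline phosphatase (AP) vector. It marks only an infected cell's descendants, whereas RCAS spreads to neighbours. Skip the anti-p19 too, even for checking spread, because some SPF embryos make endogenous p19 in small columns that mimic clones. First check that the AP vector's envelope infects chick, since avian subgroup A or VSV-G will but mouse ecotropic won't. Titre it on DF-1 cells, and passage some infected cells to check that their supernatant cannot transfer AP, which would indicate helper virus.

Your timing is reasonable. For the first batch, inject four groups of eight with neat, 1:10, 1:100 and 1:1000 virus, keeping four eggs for vehicle alone. Neat virus is your positive control, and vehicle shows endogenous AP. Deliver a consistent volume, around 0.2 to 0.5 µl with Fast Green, into the midbrain ventricle as for electroporation. Keep virus on ice, use single-use aliquots, and allow for losing a third to half of the embryos.

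At E8, fix tecta in 4% PFA for two to four hours, wash, heat in PBS at 65°C for 30 to 60 minutes to inactivate endogenous AP, and develop with NBT/BCIP. Photograph them whole to map the columns, then cut serial 40 to 60 µm sections parallel to the columns. Stop development early, because heavy precipitate hides individual cells. If they remain uncountable, use anti-placental AP immunofluorescence with DAPI.

Choose the dilution giving roughly one to three widely separated columns per tectum, with some tecta blank. Your evidence for clonality is that column number falls in proportion to dose while column size stays constant. Set a boundary rule beforehand and record stray cells separately, because some migrate tangentially. For stronger evidence, mix in a second defective vector with a different marker and show that mixed columns are rare.

Allow one week for titring, two for the pilot and three for collecting at your chosen dilution, leaving two for counting. Treat embryos as your replicates.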